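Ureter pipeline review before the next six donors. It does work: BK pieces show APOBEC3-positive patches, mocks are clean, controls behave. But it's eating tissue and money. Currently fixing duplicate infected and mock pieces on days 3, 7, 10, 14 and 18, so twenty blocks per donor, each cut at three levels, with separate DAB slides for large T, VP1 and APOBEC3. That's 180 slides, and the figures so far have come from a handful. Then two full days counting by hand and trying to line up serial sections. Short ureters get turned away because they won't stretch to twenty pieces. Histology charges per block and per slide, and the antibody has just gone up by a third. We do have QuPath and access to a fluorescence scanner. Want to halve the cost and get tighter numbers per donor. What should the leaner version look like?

I'd keep two time points, day 18 and a new day 21. APOBEC3 appears late, mostly in virus-negative neighbours of cells being extruded, so even day 14 can be almost negative despite widespread VP1. Timing varies, so check which days supplied your figures, and that day 21 shows extrusion with surrounding urothelium intact in your first donor.

Use triplicate infected and duplicate mock pieces. That's ten pieces, or five at day 21 for short ureters. Embed replicates together on edge, giving four blocks.

Replace serial DAB with one fluorescent multiplex for large T, VP1 and APOBEC3 plus DAPI, at three levels because induction is focal, making twelve slides. Put APOBEC3 in far red, and use sequential tyramide staining if antibody species clash.

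In QuPath, outline the urothelium and measure nuclear and whole-cell APOBEC3 in infected, neighbouring, distant and mock cells using fixed settings. Average by piece, then donor. Measuring within the same cells removes the alignment error.

Validate against DAB on existing blocks first. Even at several times the slide price, you should more than halve the cost.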